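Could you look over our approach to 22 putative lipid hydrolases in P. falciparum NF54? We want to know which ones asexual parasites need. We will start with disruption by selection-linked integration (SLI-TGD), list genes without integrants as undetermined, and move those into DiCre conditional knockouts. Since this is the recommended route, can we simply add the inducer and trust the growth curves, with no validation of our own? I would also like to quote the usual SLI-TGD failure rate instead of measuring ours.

The route is sound, but its verdicts depend on your checks. SLI-TGD can repeatedly miss dispensable genes, so if few of your hydrolases are essential, most of the shortlist may be dispensable. An induced culture that keeps growing, however, could also have failed to excise. Growth curves alone cannot separate those outcomes.

1. Put known dispensable targets through your screen and calculate the fraction that fail. The figure of very roughly one in six belongs to putative phospholipases in 3D7, so quote your own for NF54.
2. Genotype the lines that grow out. Truncation before the functional region, with no wild-type locus left, establishes dispensability.
3. Log the others as "undetermined (no integrants recovered)" and search for existing verified knockouts. Keep knockdowns and transposon predictions separate, as either can disagree with a knockout.
4. For unresolved genes, build lines in which DiCre removes the functional region. If DiCre is stably expressed, give synchronous rings 100 nM rapamycin for 3 hours, with a DMSO control. If it is episomal, maintain 250 nM rapalog, renewed daily, with an untreated control.
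5. Confirm excision by PCR, and loss of the protein wherever you can detect it. This check matters most, because it establishes that you are measuring a knockout.
6. Follow both cultures for four cycles, ideally using independent clones.
7. To investigate an original failure, transfect three constructs in parallel: the original, a redesign that truncates before the catalytic region, and one against a known dispensable gene. Suspect the construct if the redesign works and the original fails, and the procedure if the control fails. If only the control works, this test leaves the gene undetermined.

Report your results for asexual growth under your culture conditions. Call a gene essential when verified inactivation halts proliferation and dispensable when the verified knockout keeps growing, and leave the rest undetermined.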